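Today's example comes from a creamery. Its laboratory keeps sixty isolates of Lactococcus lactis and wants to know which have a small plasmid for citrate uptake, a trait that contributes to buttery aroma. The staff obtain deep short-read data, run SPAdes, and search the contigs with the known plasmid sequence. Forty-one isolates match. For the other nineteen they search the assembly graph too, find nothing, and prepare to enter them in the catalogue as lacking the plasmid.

How many times have they tested those nineteen? Only once. The contigs and the final graph come out of the same simplification, and an entire plasmid can be dropped from both while the reads still hold enough to rebuild it. Cleaning away sequence of unusual coverage may be responsible, although that is unproven.

In E. coli, think of a few plasmids in a hundred going missing. For this plasmid and this pipeline, the rate could be very different. Deep sequencing is no guarantee, and neither are the forty-one successes. To call an absence, you must return to the reads.

First, for each of the nineteen, map the trimmed reads to one reference containing both the plasmid and that isolate's assembly. Shared sequences will then show up as ambiguous.

Second, calculate two numbers. Breadth is covered plasmid bases divided by plasmid length. Relative depth is median plasmid depth divided by median chromosomal depth. This check has no validated universal cutoffs, so set yours with confirmed carriers and negative controls.

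Third, interpret them. Almost complete breadth at a depth like that of your carriers means the plasmid is present. Reads piled only on insertion sequences do not count. A faint signal may come from contamination or from a small minority of cells.

Fourth, reassemble with plasmidSPAdes and search again, particularly where mapping was positive. Another assembler or other k-mer sizes may help. A failure here settles nothing, because plasmidSPAdes overlooks plasmids whose coverage resembles the chromosome's.

Fifth, take doubtful cases to PCR, using the very extract that was sequenced.

What goes in the catalogue? Today it should say that at least forty-one are carriers, with the rest "not detected in the assembly". Where adequately deep reads show no plasmid-specific coverage, that becomes "not detected in the reads". Even then, the plasmid could have been lost in culture, extraction or library preparation.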